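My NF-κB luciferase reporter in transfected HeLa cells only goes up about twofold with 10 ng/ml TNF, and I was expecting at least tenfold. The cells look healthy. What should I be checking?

My best bet is that your untreated cells already have NF-κB switched on, which squeezes the fold change. Compare their raw counts with cells given a minimal-promoter vector lacking the κB sites. If they are far higher, suspect transfection stress, too much plasmid or endotoxin, none of which need make cells look ill. Try 10, 30 and 100 ng of endotoxin-free reporter per 24-well, change the medium after four to six hours, and stimulate 24 to 48 hours after transfection, at about 80% confluence. Test for mycoplasma too, since it activates NF-κB.

If the baseline is low and the stimulated signal is weak, suspect the TNF. Your dose should be ample, but TNF loses activity with repeated thawing or dilute storage without carrier. Use a fresh vial, and keep single-use aliquots in 0.1% BSA at −80 °C. Check the timing as well, because four to six hours usually works, whereas one or two is too early for luciferase to build up.

If you normalise to Renilla, look at the two channels separately. CMV-driven controls respond to TNF and can divide away real induction, so use TK-Renilla at a tenth to a twentieth of the reporter amount. Also subtract the reading from untransfected cells. If your samples are barely above it, improve transfection first.

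You can sort most of this out on one plate by testing the three DNA amounts with no TNF, old TNF and new TNF, and lysing at five hours. Add the TNF in a small volume, with vehicle for the controls, because a last-minute medium change can itself raise the baseline.

If it stays at twofold, blot for IκBα, which should largely disappear 15 to 20 minutes after TNF. If it does, the cells are responding, and I would borrow a proven reporter with five κB sites, ideally with destabilised luciferase. If it doesn't, even with fresh TNF, thaw an earlier passage of cells.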